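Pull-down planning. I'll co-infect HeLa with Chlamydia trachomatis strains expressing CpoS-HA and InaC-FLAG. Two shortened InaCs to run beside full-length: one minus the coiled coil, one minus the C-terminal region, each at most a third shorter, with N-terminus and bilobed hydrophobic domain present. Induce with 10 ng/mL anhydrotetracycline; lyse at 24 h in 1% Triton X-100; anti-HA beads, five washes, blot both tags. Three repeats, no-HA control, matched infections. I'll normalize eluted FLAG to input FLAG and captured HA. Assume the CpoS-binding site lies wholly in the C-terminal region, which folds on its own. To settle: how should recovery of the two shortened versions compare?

Both shortened proteins keep the N-terminal secretion signal and bilobed hydrophobic domain, so both should be exported and inserted into the inclusion membrane. The tags come from different strains, which would matter if the strains stayed in separate inclusions. However, C. trachomatis inclusions in the same cell normally fuse, largely by 24 h, putting both proteins in one membrane. Matched infections give each InaC version about the same opportunity to meet CpoS.

Deleting the coiled coil leaves the whole binding site, and because that region folds independently, it should still bind. Deleting the C-terminal region removes the site altogether. A little of that version could come down indirectly, through other Incs or incompletely dissolved membrane, but after 1% Triton and five washes it is unlikely to rival a protein with the site intact.

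Normalizing to input FLAG accounts for differences in expression or stability, and normalizing to captured HA accounts for bait recovery. The no-HA control sets the level of nonspecific sticking to beads. With full-length InaC set to 1 in each repeat, the two deletions can be compared directly.

Expected result: InaC lacking the coiled coil should be recovered well, at roughly the full-length level, while InaC lacking the C-terminal region should be recovered much less, at or near the no-HA background.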